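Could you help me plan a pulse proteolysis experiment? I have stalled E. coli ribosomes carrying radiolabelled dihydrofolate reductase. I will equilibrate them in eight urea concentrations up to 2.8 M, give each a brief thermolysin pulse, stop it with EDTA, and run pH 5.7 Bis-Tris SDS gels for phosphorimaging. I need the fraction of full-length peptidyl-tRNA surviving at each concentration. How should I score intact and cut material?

Most people would mark the full-length position in the urea-free lane and count anything below it as cut. That can invent cleavage, because intact peptidyl-tRNA may migrate faster after exposure to intermediate urea concentrations, despite the SDS. I would proceed as follows.

1. Prepare a matching urea series without thermolysin. It gives you the full-length position at each concentration.
2. After incubation, digest a portion of each protease-free sample with RNase A and run it on the same gel.
3. Confirm that these digests line up at the free-chain position. A dip that vanishes with the tRNA is not evidence of protein cleavage or unfolding. If differences remain, check for incomplete digestion, contaminating protease or gel distortion.
4. Box each protease-treated band at the height of its own control, and divide its intensity by that control's intensity to get the surviving fraction.

Make sure that real fragments are resolved from the intact band. The shift is known from cysteine labelling of a single protein system, so your protease-free lanes must show whether and where it occurs here.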